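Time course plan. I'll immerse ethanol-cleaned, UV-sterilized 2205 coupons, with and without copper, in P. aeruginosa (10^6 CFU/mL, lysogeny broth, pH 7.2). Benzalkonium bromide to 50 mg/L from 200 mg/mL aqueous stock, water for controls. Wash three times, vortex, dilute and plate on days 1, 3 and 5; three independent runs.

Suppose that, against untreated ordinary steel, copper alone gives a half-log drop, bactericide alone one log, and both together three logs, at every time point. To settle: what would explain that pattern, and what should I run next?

If the treatments acted independently, I'd expect their log reductions to add to 1.5. Three logs leaves about thirty times fewer survivors, so that is the gap to explain.

Could the bactericide shift the pH? I'm diluting the stock 4,000-fold to roughly 0.13 mM, and a quaternary ammonium bromide is essentially neither acid nor base. Broth peptides supply millimolar buffering, and growth itself will move the pH far more, so I can dismiss that.

Could carryover kill cells during recovery? If each wash leaves roughly a tenth of the liquid, 50 mg/L becomes 0.05 mg/L before dilution. Adsorbed compound adds a little, but hardly enough to kill P. aeruginosa thirtyfold more on one alloy.

Does anything run short? Cells could reach roughly 10^9 per mL within a day, consuming nutrients and binding much of the bactericide. Passive steel, meanwhile, might release roughly tens of nanograms of copper per square centimetre daily, far below inhibitory levels in broth that binds copper. Copper should therefore act mainly at the surface. A constant gap from day 1 could reflect an early effect on colonization that persists, so it needn't mean five days of continued killing.

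I read this as real synergy against attached cells. Most likely, benzalkonium damages membranes and eases copper entry, while copper thins the biofilm that would otherwise shelter cells. Next I'd run a benzalkonium dose series on both steels, adding samples at about 2 and 6 hours, recovering into neutralizer and counting planktonic cells too. Similar planktonic counts between alloys would place the interaction at the surface. I'd then test whether a copper chelator such as bathocuproine disulfonate weakens it, measure released copper with and without bactericide, and use live/dead imaging to distinguish killing from reduced attachment.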